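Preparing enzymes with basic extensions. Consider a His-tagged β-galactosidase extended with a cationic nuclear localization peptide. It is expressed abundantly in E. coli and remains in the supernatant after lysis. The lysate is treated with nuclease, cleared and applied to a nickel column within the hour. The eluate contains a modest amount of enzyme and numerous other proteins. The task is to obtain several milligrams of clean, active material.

Incubate the whole lysate with 0.2% N-lauroylsarcosine (sarkosyl) for 15–18 hours at room temperature before clarifying it. Solubility does not guarantee binding: much of a cationic fusion can leave in the flow-through and wash, a loss that nuclease and speed may leave untouched. Tag masking is a plausible but unproven explanation. This mild anionic detergent can greatly improve capture and purity without unfolding the enzyme.

Lyse in 40 mM Tris pH 8.0 and 500 mM NaCl with EDTA-free protease inhibitors. Add one volume of 2% sarkosyl in that buffer to nine volumes of lysate, and mix gently throughout the incubation. Centrifuge at 15,000 × g for 45 minutes at 4°C, then filter through 0.45 µm and 0.22 µm membranes. Load, wash with Tris and salt buffer, and elute with a linear gradient into the same buffer containing 500 mM imidazole and 0.2% sarkosyl.

Dialyze before measuring activity, because the detergent slightly alters conformation while present. Experience is limited to a few scaffolds, so run an untreated portion alongside and compare unbound target and specific activity.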